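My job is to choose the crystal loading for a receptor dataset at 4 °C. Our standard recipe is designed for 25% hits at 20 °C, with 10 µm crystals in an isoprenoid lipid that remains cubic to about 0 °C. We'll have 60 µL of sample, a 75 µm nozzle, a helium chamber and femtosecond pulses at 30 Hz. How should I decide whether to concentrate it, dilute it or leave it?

I'd be borrowing a concentration tuned under other conditions. What a detector sees is concentration multiplied by illuminated volume, and a soft material with no walls around it needn't keep the same dimensions. If it swells, it looks more concentrated, with fewer blanks and more double occupancy.

For me the uncertain dimension is the stream's width. Cold cubic phase can come out broader and build into lumps where warm material would snap off under the pulses, probably because cooling stiffens it. If I mistook the resulting indexing failures for overloading, I'd dilute away useful frames.

So cooling alone may bring something like twice the hits, and more indexed frames, even though a greater share of hits fail, probably from overlapping crystals. That rests on little evidence, so I'll pilot the recipe unchanged at 4 °C. With random dispersal, going from 25% to 50% hits lowers the single-crystal share from 86% to 69%, yet raises single-crystal frames from 22% to 35%. That yield peaks near 63% hits. I'll judge by indexed frames per collected frame, and dilute only if we're beyond the peak and multi-lattice indexing can't recover the overlaps.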